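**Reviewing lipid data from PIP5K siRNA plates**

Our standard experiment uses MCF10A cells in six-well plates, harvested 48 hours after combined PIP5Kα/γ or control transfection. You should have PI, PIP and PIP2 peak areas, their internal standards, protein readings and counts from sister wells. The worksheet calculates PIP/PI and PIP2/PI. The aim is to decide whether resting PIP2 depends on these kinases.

1. Examine PI divided by its standard alone, comparing identically seeded wells within each experiment. Double knockdown can lower PI despite good viability, making reduced PIP2 look preserved and steady PIP look elevated. How often this happens is unknown.

2. Consult counts and protein, because fewer cells also yield less PI.

3. Accept the worksheet's ratios only when PI's confidence interval excludes a shift that would change your verdict. They are the most precise option, but precision cannot reveal bias.

4. If PI moves, divide standard-corrected lipids by counts or protein and calculate the control coefficient of variation (CV), because these substitutes can be noisy. Allow 16 × (CV/d)² replicates per group for a fractional change d. A 30% CV and a 20% change require 36.

5. Record unresolved changes as undetermined, since missing a loss does not demonstrate maintenance.

6. Move to 30-minute dose series with two pan-PIP5K inhibitors, because brief treatment is less likely to disturb PI. Recheck it, especially near solubility limits.

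7. Investigate compensation last, because it presupposes maintained PIP2.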